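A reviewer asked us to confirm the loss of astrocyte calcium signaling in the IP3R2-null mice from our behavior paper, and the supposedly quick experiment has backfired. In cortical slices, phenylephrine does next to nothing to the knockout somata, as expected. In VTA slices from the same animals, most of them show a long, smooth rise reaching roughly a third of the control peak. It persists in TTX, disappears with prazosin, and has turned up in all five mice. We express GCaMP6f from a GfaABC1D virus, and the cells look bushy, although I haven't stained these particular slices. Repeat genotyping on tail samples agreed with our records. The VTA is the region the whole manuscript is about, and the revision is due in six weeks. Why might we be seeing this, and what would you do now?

This is most likely a real IP3R2-independent response. Knockout VTA somata can keep a low, sustained adrenergic rise even though cortical ones are largely silent, and your controls point to α1 receptors without requiring spikes. It may not hold everywhere, since even wild-type VTA responses vary between labs, so keep checking wild types alongside. I'd consider these explanations, in order:

1. VTA astrocytes probably release stored calcium through IP3R1 or IP3R3, with calcium entry less likely. Compare 50 µM CPA for 20 to 30 minutes with brief calcium-free ACSF, using separate slices and time-matched controls. Loss only in CPA indicates stores, while survival in CPA and loss without calcium indicates entry. Loss in 100 µM 2-APB would support IP3 receptors, but it also blocks store-operated entry, so check that the entry blocker BTP-2 (25 µM) spares the response.
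2. Neighboring cells may release a transmitter independently of spikes. Try glutamate, GABA, dopamine and purinergic antagonists together, and separate them only if the response falls.
3. Some responders may be neurons, although bushy morphology argues against it. Stain for GFP with SOX9 or S100β, plus NeuN and TH.

Start the staining this week, adding IP3R2 with wild-type controls to confirm protein loss. Inject any extra mice now, since expression takes about three weeks. Prioritize cell identity and CPA, because the revision doesn't need a complete mechanism.

Report amplitude and area under the curve per mouse, with example traces, since counting responders would hide most of the deficit. Describe VTA signaling as reduced. A behavioral phenotype remains interpretable with partial loss, but normal behavior can no longer show that astrocyte calcium is dispensable. If your conclusion needs stronger suppression, ask the editor now for time to try VTA-targeted CalEx or astrocyte-specific α1 knockdown.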